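Red fluorescence can fill a network of cells in a mouse lymph node that contains no cancer. These resident cells collect fluorescent protein shed by a labelled tumour nearby, and can be miscounted as metastases.

In brain mapping, tracer placed in the cerebellar nuclei can enter an adjacent cluster of neurons, probably along a nerve tract. That cluster's connections then appear on the cerebellar map. In both cases the label travels and keeps no record of its route.

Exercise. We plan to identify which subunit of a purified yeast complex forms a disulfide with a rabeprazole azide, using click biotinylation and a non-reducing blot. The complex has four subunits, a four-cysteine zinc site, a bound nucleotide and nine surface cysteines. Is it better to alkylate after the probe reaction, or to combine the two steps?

Solution. A disulfide can pass between thiols, so this label too may mark a mere recipient. The zinc site matches the tumour, and the surface cysteines match the collecting cells. With late alkylation, we should suspect a depleted target and falsely positive partners.

Combine the steps, so that recipients are capped as labelling proceeds. Cysteines bound to zinc largely withstand N-ethylmaleimide (NEM) and can still trap the probe. Add NEM with 2 µM azide, leave for 10 minutes at room temperature, and start copper-free click chemistry at once. The benefit is unproven for this complex, so test 0, 1, 10 and 50 mM NEM, and take the least that yields a crisp, selective band.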